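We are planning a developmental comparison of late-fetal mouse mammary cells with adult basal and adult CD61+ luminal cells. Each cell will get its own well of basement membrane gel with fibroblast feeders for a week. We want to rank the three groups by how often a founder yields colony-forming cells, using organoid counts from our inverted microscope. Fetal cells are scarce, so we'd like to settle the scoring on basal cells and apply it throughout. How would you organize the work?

Validate the scoring in all three groups, because success with basal cells says nothing about the others. Inspection loses almost no positive fetal wells and few basal wells, but about half the luminal wells containing colony-forming cells look empty. Your ranking would push luminal cells below basal cells even though their frequencies are similar.

Set aside pilot wells from every group and note what is visible on day 7. Dissociate each well on its own, whatever its appearance, with dispase (5 mg/ml, 60–90 minutes, 37°C), then trypsin/EDTA (0.25%, 3–4 minutes) and pipetting. Transfer to adherent cultures containing irradiated fibroblasts and mammary colony medium with serum and EGF. Use 5% oxygen plus 10 µM Y-27632, and count colonies 6–7 days later.

For each group, tabulate organoid present or absent against colonies present or absent. Summarize colony-forming cells per positive clone separately, as that is where basal and luminal cells do differ.

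Close agreement in all three tables would justify the microscope. If colonies from apparently blank wells change the comparison, rank the groups by the proportion of wells positive on replating.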